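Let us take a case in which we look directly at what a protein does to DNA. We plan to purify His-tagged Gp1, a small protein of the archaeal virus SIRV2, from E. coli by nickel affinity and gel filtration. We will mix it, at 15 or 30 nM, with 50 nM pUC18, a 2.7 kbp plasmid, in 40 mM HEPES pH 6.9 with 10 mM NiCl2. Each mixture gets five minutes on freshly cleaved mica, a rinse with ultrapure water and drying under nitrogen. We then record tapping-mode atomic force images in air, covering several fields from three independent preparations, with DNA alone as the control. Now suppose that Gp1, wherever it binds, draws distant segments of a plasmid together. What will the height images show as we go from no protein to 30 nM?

The mixtures differ from the control by containing protein as well as any bridges it makes. Nickel could cluster His-tagged Gp1, and DNA alone would not reveal this. However, 50 nM plasmid is about 90 µg/mL, whereas 30 nM of a roughly 15 kDa protein is about 0.5 µg/mL. A clump as massive as one plasmid would need over 100 monomers, giving at most roughly one per 200 plasmids in solution. Such clumps are unlikely to dominate, especially among particles with DNA loops emerging from them.

Supercoiling, nickel and drying also create crossings. These are shared with the control and should largely cancel, provided molecules remain separable. This DNA concentration may crowd the mica and require equal dilution of all samples.

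Protein supply limits the effect. With only 0.3 or 0.6 monomers per plasmid, independent binding would occupy at most about 26% or 45% of plasmids. Cooperative binding would compact fewer plasmids more strongly.

The images should therefore progress from thin, open or interwound circles, roughly 0.5–1 nm high, to some plasmids pinched into loops at taller nodes at 15 nM. At 30 nM, bridged and locally compacted forms should be more frequent, possibly including clusters of several plasmids, while many molecules still resemble the control.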